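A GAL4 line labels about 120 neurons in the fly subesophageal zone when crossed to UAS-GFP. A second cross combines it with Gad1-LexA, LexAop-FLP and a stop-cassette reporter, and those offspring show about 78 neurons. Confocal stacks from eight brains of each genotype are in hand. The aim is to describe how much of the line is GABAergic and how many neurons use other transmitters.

Start with what makes a cell countable. It enters the parent count, P, if GAL4 drives the ordinary reporter above the detection threshold. It enters the intersection count, I, if a different reporter becomes visible in a different genotype, normally after FLP removes the stop cassette. Nothing guarantees that passing the second test means passing the first.

Write I = S + X, where S counts cells shared with the parent pattern and X counts cells outside it. Then I/P = S/P + X/P, and P − I = (P − S) − X. Outside cells inflate the fraction and shrink the remainder, and more brains cannot remove that bias. Both "65%" and "42 remaining" require X = 0, which 78 being less than 120 does not establish.

X can apparently be large enough to help push summed intersections towards twice the parent count. The evidence is narrow and the cause unsettled, so test each line as follows.

1. Count the parent and the cholinergic, GABAergic and glutamatergic intersections under matched conditions.
2. Add the three intersections. Separate subsets cannot exceed P, so an excess beyond counting error means overlap, outside cells or both. Equality is not proof, since missed cells can cancel X.
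3. Stain for GABA, measuring purity in the GABAergic intersection and overlap in the others. If exclusive classes still exceed P, suspect outside cells. Multiplying I by purity does not recover S, because outside cells can be GABAergic too.
4. Compare positions, projections and brightness between genotypes, and look for leak in controls lacking FLP.
5. Most importantly, stain the parent genotype itself. In each brain, calculate the GABAergic fraction as cells positive for both GFP and GABA divided by all GFP-positive cells. Here X is zero by construction, so subtraction also works. Consider in situ hybridisation for ChAT and VGlut, whose antibodies label cell bodies poorly.

Until then, report each count with its genotype, spread and sample size, without a percentage or remainder.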